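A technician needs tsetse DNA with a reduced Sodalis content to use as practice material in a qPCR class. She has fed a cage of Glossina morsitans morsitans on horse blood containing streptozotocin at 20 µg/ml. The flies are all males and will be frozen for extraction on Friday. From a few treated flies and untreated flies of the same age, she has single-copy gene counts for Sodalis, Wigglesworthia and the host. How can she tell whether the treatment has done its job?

The usual approach accepts any dose that depletes Sodalis and spares Wigglesworthia, which fails for breeding females: 2.5–20 µg/ml atrophies their ovaries despite normal Wigglesworthia, so they need continuous 0.5 µg/ml instead. These flies are males supplying only DNA, so the usual approach is right.

Each count is proportional to the tissue extracted, and dividing by host copies cancels that factor. For each symbiont, calculate density = symbiont copies / host copies, then divide treated density by untreated density. If Sodalis is well below one and Wigglesworthia is near one, extract as planned.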